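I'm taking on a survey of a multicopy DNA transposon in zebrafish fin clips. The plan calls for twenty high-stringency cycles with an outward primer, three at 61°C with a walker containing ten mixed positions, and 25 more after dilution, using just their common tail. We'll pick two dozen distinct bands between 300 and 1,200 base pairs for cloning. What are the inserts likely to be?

I notice that the possible products differ both in how many templates they have and in how often a poorly performing primer must work to make them. Template numbers raise yield only in proportion. A second dependence on a long shot multiplies it by another tiny fraction, which can more than cancel the advantage.

The fish genome offers a vast supply of walker site pairs, but each needs two successful primings within three cycles. My linearly copied transposon ends each need one. A forecast of mostly anonymous repeats would therefore probably be much too gloomy, and could send me off building adapter libraries that I don't need.

My prediction is that the distinct bands will contain true element-to-flank junctions, as long as the permissive phase stays this short. I'm borrowing that expectation from one maize family, with an inferred mechanism, so I need to verify it in fish.

Before cloning, I'll reamplify three versions of round one: outward primer, walker, and both. Only the last should have distinct bands. In its clones, I'll look for the transposon's remaining bases between primer and flank. Should the walker make bands or a dense smear on its own, my first change will be from three cycles at 61°C to one or two.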